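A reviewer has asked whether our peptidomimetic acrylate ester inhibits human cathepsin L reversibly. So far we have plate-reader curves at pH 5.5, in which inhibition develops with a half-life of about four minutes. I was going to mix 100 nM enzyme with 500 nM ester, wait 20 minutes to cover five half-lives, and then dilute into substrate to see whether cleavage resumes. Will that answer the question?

Renewed cleavage after that wait would settle nothing. Your half-life may describe formation of a tight reversible complex, while the irreversible step takes hours. Keep your concentrations, but dilute samples 100-fold after 1 hour and after 12 hours. Express each final rate relative to a solvent-only sample held equally long, because cathepsin L decays on standing. Tell the reviewer it is reversible over that interval only if recovery remains substantial and unchanged. If recovery dwindles towards zero, propose slow irreversible inactivation and seek the adduct by native mass spectrometry. Report both waiting times.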